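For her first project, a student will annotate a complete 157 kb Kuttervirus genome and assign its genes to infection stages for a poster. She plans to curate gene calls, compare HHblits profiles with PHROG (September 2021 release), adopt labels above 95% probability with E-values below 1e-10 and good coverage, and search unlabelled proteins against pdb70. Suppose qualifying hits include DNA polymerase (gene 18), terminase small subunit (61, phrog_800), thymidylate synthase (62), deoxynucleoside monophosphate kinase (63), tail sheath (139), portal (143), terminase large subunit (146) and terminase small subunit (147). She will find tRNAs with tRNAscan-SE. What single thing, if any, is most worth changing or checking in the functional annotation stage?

We can begin with the chance of a spurious match. A 157 kb phage has roughly 200 genes, so at an E-value cutoff of 1e-10 we expect about 2e-8 chance hits across the genome. Even badly calibrated statistics would leave that negligible. Good coverage limits labels borrowed from a single shared domain, and the age of the database should mostly cost us missing annotations. Tightening the thresholds would gain little.

Those numbers measure confidence in homology, though, and say nothing about whether the matched family was named correctly. One mislabelled family among dozens of assignments is quite plausible, so we should see whether the labels fit together. We have two terminase small subunits where we expect one. Gene 147 lies beside the large subunit at 146 and near the portal and sheath, just where it belongs. Gene 61 is 85 genes from the large subunit, around 65 kb at average gene spacing, and sits beside thymidylate synthase and a nucleotide kinase.

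Could both be real? Phage modules can be split, so distance alone would not rule out gene 61, but we already have a much better placed candidate. A gene broken by a calling error would leave neighbouring fragments, and the choice of genome start cannot bring these two together. The likelier reading is that gene 61 truly belongs to phrog_800 but inherits a wrong label, although we cannot establish its function from its neighbours.

This matters for the poster because she would mark a late packaging gene inside what looks like an earlier nucleotide metabolism cluster. Her pdb70 step would miss the error, since it only takes unlabelled proteins.

The main risk is therefore that gene 61 is misannotated. We would have her check that label by searching genes 61 and 147 against pdb70 and comparing the hits, keeping 147 as the small terminase and leaving 61 without a function or stage unless independent evidence supports one.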